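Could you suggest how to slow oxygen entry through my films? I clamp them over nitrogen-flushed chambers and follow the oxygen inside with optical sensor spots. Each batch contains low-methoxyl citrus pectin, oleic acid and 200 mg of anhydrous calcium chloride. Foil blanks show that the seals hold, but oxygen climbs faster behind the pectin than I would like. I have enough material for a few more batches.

Replace the chloride with 336 mg of anhydrous calcium propionate, which supplies the same calcium. Chloride pulls the casting pH toward pectin's pKa of 3.5, where only half the carboxyl groups are ionized. Propionate raises it to about 4.8 and can slow oxygen entry, probably because more groups can form calcium bridges.

Results vary between labs, so cast both recipes in replicate and record their pH. Test them at your working humidity, convert the sensor curves to permeance, and multiply by film thickness before deciding which to keep.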